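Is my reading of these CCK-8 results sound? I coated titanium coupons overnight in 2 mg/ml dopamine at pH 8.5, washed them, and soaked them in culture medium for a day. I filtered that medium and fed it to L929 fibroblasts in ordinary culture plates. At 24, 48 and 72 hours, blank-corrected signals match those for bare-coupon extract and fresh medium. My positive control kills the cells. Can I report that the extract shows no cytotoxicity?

The growth slowdown associated with polydopamine requires cells to touch the coating. When they sit on a substantial layer over an already hospitable surface, they can attach better yet divide more slowly. Their viability signal then starts above the control and slips below it over 24–72 hours, reflecting fewer cells with unchanged activity.

Your fibroblasts grew on ordinary plastic and received only filtered medium. Every group had the same surface, so that effect cannot be involved, and the usual interpretation is right.

Calculate relative viability as 100 × (extract signal − its blank) / (fresh-medium signal − its blank) at each time. Report the variation between replicates, the extraction conditions and the positive control. With values near 100%, you can state that the extract showed no detectable cytotoxicity under those conditions. You do not need adhesion tests or a search for a crossover.

If you later seed cells directly on the coupons, compare early and late readings with DNA counts. Reports of the contact effect differ between laboratories, so it would need checking in your own system.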